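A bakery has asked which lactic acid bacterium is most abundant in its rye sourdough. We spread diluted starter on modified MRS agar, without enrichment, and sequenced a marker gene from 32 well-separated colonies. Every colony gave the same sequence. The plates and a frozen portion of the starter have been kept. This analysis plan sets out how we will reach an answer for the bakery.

Picked colonies represent only what forms pickable colonies. Even 32 matches could come from a minority organism, with abundant neighbours overlooked on the same agar, and extra picks would share that bias. We will therefore deeply sequence marker amplicons from both the frozen starter and a sweep of all plate growth, including confluent patches. Direct reads will estimate abundance, subject to PCR bias, and the sweep will show what grew. This concern rests on limited Campylobacter evidence, so we will test it in sourdough by comparing both profiles with the picks.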